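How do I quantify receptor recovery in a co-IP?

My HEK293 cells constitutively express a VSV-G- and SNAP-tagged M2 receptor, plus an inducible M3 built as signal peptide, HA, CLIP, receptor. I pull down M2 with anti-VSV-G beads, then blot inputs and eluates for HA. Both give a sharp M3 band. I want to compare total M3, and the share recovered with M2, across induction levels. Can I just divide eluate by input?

Dividing HA signals is the standard approach, but here it may describe only immature M3. When HA sits between a signal peptide and CLIP, anti-HA can fail to recognize the abundant mature, N-glycosylated form, even after SDS treatment. The essential fix is to detect with an anti-SNAP antiserum that also binds CLIP and count both forms.

1. Grow parental, uninduced and induced cells, plus cells expressing each receptor alone. Keep about 6 µM tunicamycin on one extra culture throughout induction.
2. Lyse in 1% Triton X-100 and 0.5% deoxycholate with protease inhibitors. Clear the lysates, reserve inputs and perform the pull-down.
3. Warm samples to 60–65 °C in reducing sample buffer, avoiding boiling, and separate them on 4–12% Bis-Tris gels. Probe identical sets with anti-SNAP/CLIP and anti-HA.
4. Inspect the single-receptor lanes. The antiserum also sees SNAP-M2, near 80 kDa, which could overlap immature M3. If it does, improve the separation before reporting a total. The M3-only pull-down also reveals nonspecific binding to the beads.
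5. Identify M3 on the anti-SNAP/CLIP blot. Its bands should be missing from parental cells, and tunicamycin should replace the mature band, around 110 kDa, with a faster one. An antibody that never sees the mature band cannot show you its loss.
6. Subtract background. Total M3 is (mature + immature) / loading signal in the input. Recovery is the eluate sum divided by the input sum, each corrected for the proportion loaded. Calculate mature / (mature + immature) for both as well.
7. Check the expression trend with a cell-impermeant CLIP substrate, which reports surface M3. Bright labeling alongside only an immature HA band suggests missed receptor.

The evidence is qualitative and limited to one construct and one anti-HA reagent, so there is no factor for correcting your old blots. If your two antibodies give matching M3 patterns, you can keep using HA.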